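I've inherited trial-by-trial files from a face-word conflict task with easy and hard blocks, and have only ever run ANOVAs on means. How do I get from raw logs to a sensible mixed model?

I'd fit a linear mixed model to log RTs in R, using lmerTest. First stack the logs into one row per trial, with participant, face image, word, congruency, block type, trial number, RT and accuracy. Find out what easy and hard meant, since a change in the proportion of congruent trials makes the cells unequal by design. Compute any trial history variables before deleting rows, resetting them at each block.

For RTs, drop practice, errors, timeouts and responses under about 200 ms, plus very slow ones (say 3 SD above that person's condition mean). Record the losses per condition. Then reproduce your usual ANOVA, which catches coding mistakes and gives you a benchmark.

Code congruency and block type as -0.5 and 0.5, so that each main effect is averaged over the other factor, and fit:

lmer(log(rt) ~ congruency * block_type + scale(trial) + (1 + congruency * block_type | participant) + (1 | face), data = d)

The interaction tests whether interference differs between easy and hard blocks. The random slopes let effects vary between people, and omitting them can badly inflate false positives. Drop the face term if there are only a handful of images. If the fit is singular or won't converge, try the bobyqa optimiser, then remove the correlations with || (which needs that numeric coding), then remove slopes with near-zero variance, keeping the interaction slope if possible.

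If the blocks differ in proportion congruent and a few words recur, also code whether each word's last appearance, however far back, required the current response. Retrieving that response speeds matching trials, which can mimic a change in control even after adjusting for the previous trial. Evidence on how much this explains is mixed, so check whether adding the predictor shrinks your interaction, fitting both models to the same trials.

Check a residual Q-Q plot, and use emmeans with type = "response" to get estimates back in milliseconds. Logs test proportional effects, so if hard blocks are much slower, the interaction may disagree with your ANOVA. Fit raw RTs too and report both. For accuracy, restore the error trials and use glmer with family = binomial. If the random effects remain unstable, brms with a shifted lognormal distribution is a good fallback.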